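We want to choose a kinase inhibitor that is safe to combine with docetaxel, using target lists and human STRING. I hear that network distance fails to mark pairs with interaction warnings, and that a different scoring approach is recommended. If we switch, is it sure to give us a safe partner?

No. Distance does put synergistic unwarned pairs nearer disease and toxicity genes than antagonistic warned pairs in most cancers. Propagation with enrichment mostly separates those signals, except for heart and nerve toxicity, but what it detects could be synergy or class instead of danger.

Walk from each pair's pooled targets with restart 0.5, then test ranked non-target genes above the elbow for disease and toxicity enrichment. Compare this with distance on held-out warned and unwarned pairs matched for synergy and class. Meanwhile, choose docetaxel's partner using measured toxicity.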